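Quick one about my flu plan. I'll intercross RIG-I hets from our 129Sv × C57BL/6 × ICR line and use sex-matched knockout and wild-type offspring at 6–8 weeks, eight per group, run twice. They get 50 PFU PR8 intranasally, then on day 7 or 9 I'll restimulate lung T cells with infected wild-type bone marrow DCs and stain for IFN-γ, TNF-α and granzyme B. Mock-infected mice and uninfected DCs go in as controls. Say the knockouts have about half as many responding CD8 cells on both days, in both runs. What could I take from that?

Intercrossing hets gives knockouts and wild types the same parents, so unlinked 129, B6 and ICR alleles are dealt out independently of RIG-I genotype. I did wonder whether the mixed background could explain your difference, particularly through MHC, but H-2 is on a different chromosome. Such alleles add scatter, and they would have to fall lopsidedly in the same direction in both runs to mimic your result, which is unlikely with eight per group. DNA flanking the deletion does travel with it, but a neighboring variant halving this response is a much less likely explanation than losing a major influenza sensor.

So, provided the difference is clear against the mouse-to-mouse spread, you can conclude that RIG-I is needed for a full lung CD8 response to PR8, with its loss roughly halving the responding cells. Seeing this on both days argues against a brief delay. Your mock infections and uninfected DCs establish that the response is virus-specific, and using wild-type DCs for both groups places the defect in the response that developed in the mouse.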